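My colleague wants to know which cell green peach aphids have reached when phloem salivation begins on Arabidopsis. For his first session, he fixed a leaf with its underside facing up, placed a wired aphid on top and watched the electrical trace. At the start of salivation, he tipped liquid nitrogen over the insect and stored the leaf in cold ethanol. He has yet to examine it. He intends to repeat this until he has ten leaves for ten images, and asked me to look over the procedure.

The change that matters most is the side he pours on. Aiming at the aphid is understandable, since it should cool fastest that way, but the stream is liable to knock it loose and drag out the stylets that mark the cell.

He should secure both leaf and tether to a holder that turns, let the aphid take hold, and invert the assembly. With the insect suspended underneath and the signal confirmed, he can pour onto the top of the blade as salivation starts. Powdered dry ice goes on at once, before transfer to 95% ethanol at dry ice temperature. He should keep leaves with no aphid attached, because the body usually snaps off and can leave the stylets behind.

Ten leaves are also too few. Even shielded, stylets stay put just once in two or three tries, so I would schedule 20 to 30 freezes and add more for dissection damage. This advice comes from practice with small aphids on thin melon leaves, with no measurement of the gain. A short pilot will show his own retention.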